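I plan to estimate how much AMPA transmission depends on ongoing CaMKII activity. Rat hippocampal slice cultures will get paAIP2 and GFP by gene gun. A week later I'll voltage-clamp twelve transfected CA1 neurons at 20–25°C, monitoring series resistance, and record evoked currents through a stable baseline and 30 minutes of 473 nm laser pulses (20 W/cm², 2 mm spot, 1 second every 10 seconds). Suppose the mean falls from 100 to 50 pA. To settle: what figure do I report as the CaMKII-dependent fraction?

Let's follow the missing 50 pA. To assign it all to CaMKII, we need the current to have stayed at 100 pA without kinase inhibition. Our baseline and series resistance checks help, but neither tells us what another 30 minutes of dialysis and illumination would do.

Where does the light go? At 20 W/cm² over a 2 mm spot, we deliver about 0.63 W per pulse and 3,600 J/cm² in total, far more than a LOV domain needs. A thin, bloodless slice absorbs little, so we might roughly expect a degree or so of warming, which is unlikely to halve the current. Photochemistry is harder to dismiss. Flavins and other chromophores can generate reactive oxygen, and the spot covers presynaptic axons as well as our cell. At this dose, a loss of tens of percent is plausible without any change in series resistance. If light and rundown together removed 20%, our estimate would become 1 − 50/80, or about 38%.

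Then, what remains in the surviving 50 pA? It could include CaMKII-supported current, because paAIP2 may not inhibit every kinase molecule and receptors take time to leave. The pulse gaps matter little, since the inhibitor stays active for tens of seconds, but we haven't shown saturation. This error would make us underestimate the fraction, and we can't assume that the two errors cancel.

From this design, we can report a 50% fall during illumination, but the CaMKII-dependent fraction needs a further test. We should record an untransfected neighbour simultaneously, add identically illuminated cells expressing GFP and an inactive paAIP2, and use much less light if possible. If controls retain a fraction c of baseline, we report 1 − 0.5/c. If they stay flat, that gives about 50%, which is a lower bound unless the effect plateaus and stronger inhibition adds nothing.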